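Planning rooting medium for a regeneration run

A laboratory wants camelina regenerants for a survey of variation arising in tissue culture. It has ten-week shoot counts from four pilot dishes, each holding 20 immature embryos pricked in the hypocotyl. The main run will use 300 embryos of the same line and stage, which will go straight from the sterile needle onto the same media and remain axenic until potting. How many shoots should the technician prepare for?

Most people would multiply the pilot's shoots per embryo by 300, and here that is correct.

Such scaling can mislead when a pilot without bacteria stands in for an Agrobacterium transformation. In immature camelina embryos, inoculation after pricking may give two to three times as many shoots as pricking alone in the absence of selection, although the evidence is limited. Planning for that work calls for a pilot that is both pricked and inoculated. These embryos, however, remain axenic. The pilot has already received the whole treatment that the main run will receive, so an inoculated group would add nothing to the estimate.

Divide the adventitious shoot count of each dish by its 20 starting embryos, including any that failed to respond. Average the four values and multiply by 300. Use the spread among dishes to choose a reasonable reserve, and divide the total by the number of shoots that each rooting vessel holds. Finally, count the shoots during elongation and adjust the quantity before pouring the medium.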